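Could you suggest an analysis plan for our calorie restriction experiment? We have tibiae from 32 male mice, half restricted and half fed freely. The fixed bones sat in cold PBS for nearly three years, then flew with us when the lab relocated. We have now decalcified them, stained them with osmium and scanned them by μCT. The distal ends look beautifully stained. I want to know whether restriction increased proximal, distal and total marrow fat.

Most people would threshold every scan and compare diets, but that assumes the marrow is still inside. Tibiae stored for years and flown can rupture proximally and lose marrow, lowering proximal and total fat enough to hide a strong diet effect. Distal fat appears unchanged, so your beautiful staining validates nothing higher up.

1. Hide the diet labels and adjust the contrast to show the faint cortex.
2. Before contouring, inspect every bone's cross-sections. Score it as ruptured if the wall is split with marrow missing or escaping. Sparse stain alone does not count.
3. Apply one threshold, measuring fat above and below the tibia-fibula junction.
4. Count ruptures per diet, then compare ruptured with intact bones within each diet, region by region.
5. Base proximal and total results on intact bones. Keep undamaged distal values if they agree, show ruptured bones separately, and give regional sample sizes.

If either diet has no intact bones, report its proximal and total values as lower bounds. Neither storage nor flight is a proven cause, so judge each bone by its images.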